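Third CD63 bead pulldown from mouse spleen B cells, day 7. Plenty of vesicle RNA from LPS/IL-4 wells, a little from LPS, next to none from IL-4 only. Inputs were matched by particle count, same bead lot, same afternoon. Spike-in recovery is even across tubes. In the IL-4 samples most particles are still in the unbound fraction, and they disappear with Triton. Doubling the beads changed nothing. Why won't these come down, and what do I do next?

Most likely the IL-4 particles carry little or no surface CD63. Vesicles from mouse splenic B cells in IL-4 alone tend to carry CD9 but little CD63 or CD81. LPS brings up CD81 and some CD63, and LPS plus IL-4 raises CD63 further, which fits your yields. Your controls argue against bead capacity and RNA recovery, and Triton sensitivity shows that the particles are membranous, but not that they are exosomes.

The other good explanation is debris. IL-4 alone doesn't drive proliferation, so by day 7 many cells may have died, leaving apoptotic vesicles and membrane fragments that inflate your count.

Check viability in all three conditions, then blot input, bound and concentrated unbound fractions for CD9, CD63, TSG101 and calnexin or histone H3, using LPS/IL-4 as the positive control. Include processed medium, since serum can contribute CD9. Extract RNA from the unbound fraction too, since these particles may simply contain very little.

CD9 and TSG101 without CD63 point to genuine vesicles that your beads miss, so capture with anti-mouse CD9, or failing that MHC class II, overnight at 4 °C, alongside isotype beads. CD81 beads would probably miss them too. A good blot doesn't guarantee capture, so check that CD9 leaves the unbound fraction. Poor viability with calnexin or histone points to debris. In that case, harvest all conditions at day 2 or 3 and preclear at 2,000 and 10,000 × g. If CD63 is plentiful but unbound, clean up by size exclusion and recapture.

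For comparing RNA across conditions, I'd fall back on size exclusion alone, with CD9 as the common marker, because CD63 capture samples your three groups unequally.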